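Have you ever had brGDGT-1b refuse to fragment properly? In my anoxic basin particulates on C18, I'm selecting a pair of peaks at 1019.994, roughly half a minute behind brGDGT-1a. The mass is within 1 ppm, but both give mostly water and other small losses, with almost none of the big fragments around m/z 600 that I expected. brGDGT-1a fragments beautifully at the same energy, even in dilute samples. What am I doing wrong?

Probably nothing. I suspect you're selecting brGMGT-1a, the H1020 compound, which has exactly the same formula as brGDGT-1b. On C18 it can elute just where your pair does, within a minute after brGDGT-1a, as a double peak that presumably represents two isomers. Its two alkyl chains are covalently bridged, so the ether cleavages that normally release one chain and give fragments around m/z 600 leave the molecule held together. You mostly see losses of water and small glycerol-derived pieces instead. An anoxic basin is also a plausible place to find it.

First, extract 1019.994 over a wider retention window. Real 1b may be a smaller peak or shoulder nearby, and should fragment much like brGDGT-1a at your present energy. Look also for the brGMGT homologues at 1034.010 and 1048.025, checking their spectra because they share formulas with brGDGT-2b and 3b. More collision energy is unlikely to produce the missing fragments.

Retention varies with the method, so position alone isn't proof. To confirm, run an aliquot by normal phase, where brGMGTs elute well after the regular brGDGTs, ideally alongside a peat or lake extract known to contain both. If the match is ambiguous, collect the pair from C18 and inject that. Should it elute among the regular brGDGTs, reopen the assignment.

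Meanwhile, integrate the two peaks separately as putative brGMGTs, and revisit any MBT or CBT values that counted them as 1b.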